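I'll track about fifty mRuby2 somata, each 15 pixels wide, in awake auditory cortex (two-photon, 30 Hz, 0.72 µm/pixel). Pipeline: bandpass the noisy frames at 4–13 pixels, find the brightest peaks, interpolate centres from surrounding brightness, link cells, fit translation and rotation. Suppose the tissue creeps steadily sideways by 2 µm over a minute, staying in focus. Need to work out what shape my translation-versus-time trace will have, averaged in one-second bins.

I'll convert the motion to pixels first. Two micrometres is about 2.8 pixels, so the tissue moves 0.046 pixels per second, and each bin averages 30 frames.

What could bend the trace is pixel locking. Interpolating around the brightest pixel can pull a centre towards whole-pixel values, so one cell might appear to linger and then hurry, repeating every 0.72 µm, or about 22 seconds. For the fitted translation to become a staircase, that bias would have to be strong and the cells would have to cross pixel boundaries together. Here the filtered somata are smooth and span many pixels, which suits interpolation, although a small centroid window could leave some bias. More importantly, fifty cells sit at unrelated fractional positions, so their errors are out of phase. Even outright rounding gives an error of about 0.29 pixels per cell, which falls to roughly 0.04 pixels, or 0.03 µm, across fifty. That is only 1.5% of the total drift, and interpolation should do better.

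I also wonder whether noise could make a peak hop within a broad soma, or swap identities between cells. The bandpass suppresses pixel noise, and the drift per frame is tiny compared with cell spacing, so linking should be easy. An occasional five-pixel hop would shift the fifty-cell fit by only 0.1 pixel in that frame, and binning would shrink it further. With the cells staying in focus, I see little reason for a systematic error.

So I expect an essentially straight ramp, rising about 0.033 µm per one-second bin and reaching 2 µm, or 2.8 pixels, after a minute. It should carry only small scatter, roughly hundredths of a micrometre from the estimator plus any real brain jitter, with no appreciable whole-pixel steps and with rotation staying near zero.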